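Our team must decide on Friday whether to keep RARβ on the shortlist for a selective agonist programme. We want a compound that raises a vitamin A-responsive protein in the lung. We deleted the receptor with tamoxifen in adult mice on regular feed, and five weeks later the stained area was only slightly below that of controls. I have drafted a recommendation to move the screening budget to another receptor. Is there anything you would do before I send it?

Repeat the deletion in mice reared without vitamin A, and restore the vitamin only once the receptor is gone. Regular feed had already induced your protein, and expression lingering for weeks could make you discard the right drug target.

Keep depleted groups of both genotypes as baselines, and base the budget decision on 1 − (knockout rise / control rise) after refeeding. A value near one means induction needs RARβ, so keep it shortlisted. This is untested for your protein, so first confirm that withdrawal lowers staining and refeeding restores it in controls.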